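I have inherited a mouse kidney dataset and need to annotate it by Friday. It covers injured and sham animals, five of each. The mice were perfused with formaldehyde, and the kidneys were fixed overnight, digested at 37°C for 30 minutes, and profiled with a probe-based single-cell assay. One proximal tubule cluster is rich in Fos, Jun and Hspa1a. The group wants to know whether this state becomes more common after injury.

My main job is to compare the cluster's frequency between groups with the mouse as the replicate, and I can go straight to that.

Those markers would worry me if live tissue had gone into the enzyme. Living cells can switch on stress genes while being separated, even on ice, and I would then want 4-thiouridine labeling to see what they had made. But these kidneys were fixed by perfusion before any digestion. Fixed cells cannot transcribe, so the half hour at 37°C could not have produced these RNAs, and a label in the buffer would have nothing to mark.

I will do the ordinary checks for doublets, ambient RNA and low counts, then confirm tubule identity from the other markers. For each mouse, I will divide the cells in this cluster by all proximal tubule cells. I will plot the ten proportions and test injury against sham with a beta-binomial model on the underlying counts. If the fraction rises consistently, I will report that injury expands a stressed tubule state.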